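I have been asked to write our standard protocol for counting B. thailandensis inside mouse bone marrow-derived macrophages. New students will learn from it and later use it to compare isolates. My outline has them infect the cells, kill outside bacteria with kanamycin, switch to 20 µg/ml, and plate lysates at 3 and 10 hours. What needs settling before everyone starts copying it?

I should specify antibiotic-free medium after the kill. In these macrophages, seven hours of 20 µg/ml kanamycin lowers B. thailandensis recovery, despite barely killing in medium alone. It can also make this species seem a poorer survivor than a less sensitive relative that otherwise multiplies similarly. Every trainee would inherit that distortion.

Since nothing will then restrain growth outside the cells, supernatant plates belong in the routine. The protocol will read: "Treat with 500 µg/ml kanamycin for two hours, wash thoroughly, and add medium without antibiotic. Plate both supernatant and lysate at each harvest."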